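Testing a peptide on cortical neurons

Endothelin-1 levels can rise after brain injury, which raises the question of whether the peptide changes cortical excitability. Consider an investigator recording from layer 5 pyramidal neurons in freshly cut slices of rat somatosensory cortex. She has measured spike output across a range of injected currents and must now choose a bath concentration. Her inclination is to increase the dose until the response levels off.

That approach fails when a drug also acts on the surrounding tissue. Vessels survive slicing, and endothelin-1 at 1 nM or higher can constrict them, unsettle the recording and extinguish firing. The apparent plateau may thus represent failed recordings. Vehicle cannot reproduce this artifact, while antagonists can prevent it, so neither proves a neuronal action.

The working concentration must instead lie below the threshold for constriction. Test 50, 100 and 200 pM in separate slices, using 25, 50 and 100 µL of a 100 nM solution per 50 mL of bath. Compare images of a large local vessel before and during treatment. Select the highest concentration at which vessel and tissue remain still and series resistance stays within 15% of baseline for 30 minutes.

At that concentration, determine firing rate and threshold current with 500 ms steps spanning 0 to 500 pA, alongside time-matched vehicle recordings. Sufficient current should still evoke spikes.

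About 200 pM is a reasonable expectation, although support is slight and comes from mouse amygdala. Both the vascular threshold and the direction of the neuronal effect must be established afresh in cortex.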